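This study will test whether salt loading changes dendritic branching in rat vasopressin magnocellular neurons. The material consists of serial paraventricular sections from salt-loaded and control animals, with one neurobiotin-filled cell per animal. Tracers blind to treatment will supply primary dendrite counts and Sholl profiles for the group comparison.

Neurobiotin labels axons and dendrites alike, so dendritic counts depend on how processes are sorted. These cells may have several axon-like processes, and excluding just one would inflate branching. Since the evidence is limited, we will check every cell, tracing all somatic and proximal dendritic processes completely, including beyond label gaps at myelinated tracts. Processes that head for the median eminence, contain vGluT2, run far without tapering, or form extensive fine beaded arbors will be excluded as axon-like. We will tabulate independent origins, collaterals and ambiguous beaded processes separately, comparing groups with and without the ambiguous class.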